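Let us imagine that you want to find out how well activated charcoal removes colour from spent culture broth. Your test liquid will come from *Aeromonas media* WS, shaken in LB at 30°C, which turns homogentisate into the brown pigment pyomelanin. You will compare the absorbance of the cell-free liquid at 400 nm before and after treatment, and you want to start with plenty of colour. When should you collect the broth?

Most of you would wait until day three and take the dark broth, and you would be right. Waiting causes trouble when you need to detect homogentisate, which in WS grown like this peaks after about a day and is undetectable after two. But look at what we are measuring. The charcoal is being judged on colour, and colour keeps deepening until the third day. Whether any free precursor remains is irrelevant to that question. So harvest at 72 hours, spin out the cells, and take your readings before and after the charcoal.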